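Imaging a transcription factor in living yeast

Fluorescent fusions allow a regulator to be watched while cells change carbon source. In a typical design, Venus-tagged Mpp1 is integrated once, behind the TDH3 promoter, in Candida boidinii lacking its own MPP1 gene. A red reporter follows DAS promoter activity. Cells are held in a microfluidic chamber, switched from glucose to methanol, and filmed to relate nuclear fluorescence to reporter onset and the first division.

Such cells are likely to show a dim reporter and fail to grow on methanol, and the tag or the illumination is easily blamed. The promoter alone is sufficient to explain the failure. Methanol normally induces MPP1 steeply, and a lone TDH3-driven copy cannot supply the equivalent. Protein accumulated on glucose may also dwindle after the switch.

The essential control is the same fusion expressed from the MPP1 promoter. If it complements the deletion, the tag is tolerated. Where constitutive expression is required, strains with one, two, and three verified copies are compared with this control's induced level, before the switch and hourly for four hours. Parallel flasks are followed for several days for growth and for formaldehyde by the Nash assay, since perfusion carries released formaldehyde away. The lowest dosage matching the control in both respects is chosen, although even three copies may be insufficient.

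Restored division does not imply a restored response to methanol concentration, and work on that response calls for the native promoter. Dosage guidance derives from limited batch-culture evidence and should be checked in the chamber.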